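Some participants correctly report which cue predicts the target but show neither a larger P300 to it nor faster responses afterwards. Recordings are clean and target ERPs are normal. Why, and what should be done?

Most likely they know the rule but aren't using it to prepare, which both the cue P300 and faster responses may depend on. Check these in order:

1. The cue offers little benefit when targets are easy and responses unhurried. Ask whether they used it, then pilot a response deadline near their 75th percentile reaction time, with points for speed.
2. They learned late, so averaging hides the effect. Examine the final third of trials.
3. They guessed or worked it out at the quiz. Add confidence ratings and repeated prediction questions.
4. Their estimates are too imprecise. Bootstrap each person's trials, and collect more if the interval includes both zero and the group effect.

Evidence that this P300 tracks cue use is mixed, so check within all your aware participants: the enhancement should vanish between predictive and control trials matched on reaction time, yet reappear between fast and slow predictive trials.

Keep these participants in the main analysis, since excluding them inflates the effect, and report knowledge and cue use separately. Also check for a slow negativity before the target at Cz, a more established marker of preparation.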